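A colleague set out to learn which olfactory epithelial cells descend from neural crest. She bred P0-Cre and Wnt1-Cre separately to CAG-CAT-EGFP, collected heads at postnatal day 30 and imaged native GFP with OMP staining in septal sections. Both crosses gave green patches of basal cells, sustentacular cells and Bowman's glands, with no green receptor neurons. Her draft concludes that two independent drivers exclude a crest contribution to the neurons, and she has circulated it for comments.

The exclusion is not supported, because both crosses depend on one reporter and share whatever it misses. CAG-CAT-EGFP can give exactly this pattern with either driver, while P0-Cre paired with ROSA26-lacZ labels a subset of OMP-positive neurons. Her green basal cells are themselves a clue, since basal progenitors should supply neurons to the layer above.

The essential revision is to put the same drivers on ROSA26-lacZ, with its different locus and promoter, and score neurons there. The existing crosses remain as the comparison.

She should also breed each reporter to a germline Cre and determine, at day 30, the number of labelled cells over the number of marker-positive cells for each class. Wherever labelling is far from complete, a blank says nothing about descent. That control establishes expression only, so a late-acting driver additionally requires evidence that the reporter recombines at that stage.

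Detection needs to be comparable. Both proteins should be stained with antibodies, using tyramide amplification for β-galactosidase alongside OMP, with cutoffs taken from Cre-negative tissue processed in parallel. Sections should span the turbinates as well as the septum, because long empty stretches separate the clusters. Fractions should be listed per animal, cell class and reporter.

Should the reporters conflict, genomic PCR on sorted GFP-negative neurons comes next. Finding the recombined allele would implicate expression or detection. Finding only the intact allele would leave Cre exposure unresolved.

Any positive neurons need support from the second driver, a search for local Cre expression and ideally a Cre-independent trace before being called crest-derived. Ensheathing cells express P0, so P0-Cre cannot settle their ancestry.

Finally, she should avoid asserting CAG silencing, as staining sensitivity and recombination efficiency could also explain a gap. The evidence for the discrepancy is qualitative, rests on one driver and is mixed across labs. Her own paired crosses must show whether it applies.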